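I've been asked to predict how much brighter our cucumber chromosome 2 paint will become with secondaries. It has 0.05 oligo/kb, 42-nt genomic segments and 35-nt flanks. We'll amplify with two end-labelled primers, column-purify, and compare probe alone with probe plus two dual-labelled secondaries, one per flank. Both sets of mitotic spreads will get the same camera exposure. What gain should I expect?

It's tempting to add one primer dye to four secondary dyes and say fivefold. That assumes that every molecule matches the drawing, though amplification supplies the opposite strand too. When a population comes in two complementary forms, a recognition scheme built around one of them serves only half the available positions.

Here both forms hybridize, so the chromosome displays four distinct flanks. With two secondaries, the average strand has at most one flank occupied. Dyes per strand equal 1 + 2 × occupied flanks, making the ceiling threefold, and the real gain may be smaller. I could easily blame the disappointment on the library and start redesigning it.

To make five dyes possible on every strand, I must include both flank sequences and both reverse complements, all dual-labelled. Arithmetic can't tell me whether they'd simply mop each other up, but in practice four outshine two on cucumber chromosomes. I'll add a third set of slides, expecting it to be brightest, particularly along the sparsest arm. It will get about 1 µL of all four, premixed at 10 µM, denatured with 1 µL of probe in a 20 µL mix for one overnight hybridization at 37°C.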